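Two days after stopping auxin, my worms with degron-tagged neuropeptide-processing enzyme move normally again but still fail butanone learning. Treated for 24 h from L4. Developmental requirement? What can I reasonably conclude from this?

You can't call it developmental yet. Provided matched controls still learn, you can conclude that depletion starting at L4 leaves a deficit in the butanone assay at a time when movement has recovered. Your treatment came after most circuit assembly, although it does overlap late maturation.

I would consider these explanations, in order:

- Recovery is incomplete. After 24 hours on auxin, a protein can stay low for days. The enzyme has to return, then new peptides must be processed and delivered, and learning may need more than crawling does. Check the tagged enzyme in head neurons, and try a shorter or lower-dose pulse. Normal enzyme levels alone don't prove that peptide stores have refilled.
- Age or auxin exposure is affecting the assay. These are roughly day 3 adults, when butanone learning and memory can already be declining. Run same-age vehicle-treated tagged worms and auxin-treated TIR1-only worms. Include untagged vehicle controls too, since the tag or basal degradation can impair function.
- The worms can't smell butanone or respond to food normally. Check naive chemotaxis, attraction to another odour such as diacetyl, and pumping, and compare naive and trained indices separately.
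- Depletion caused a lasting change, either during maturation or at any age. This becomes interesting once the others are excluded.

The most useful next experiment is to give equal pulses starting at L4 or on day 1 of adulthood, then test each at removal and one, two and three days later. Keep the later tests even if learning is normal at removal, since stored peptides might delay the defect until after washout. Give every point its own age-matched controls, and use separate worms for each test. Aim for three assay plates per condition on three independent days. If ageing erodes control learning, shorten both pulses to 8 to 12 hours so that you can test earlier.

Eventual recovery in both groups means slow reversal. A persistent defect after either pulse argues against an L4-specific requirement, but doesn't show permanent damage if the enzyme is still low. A persistent defect only after the L4 pulse, with comparable depletion and enzyme recovery, would support a developmental window, and earlier larval pulses could then map it.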